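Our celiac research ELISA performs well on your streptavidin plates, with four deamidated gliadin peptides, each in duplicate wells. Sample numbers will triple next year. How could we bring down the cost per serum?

I would try pooling the four peptides in one well. That takes you from eight wells per serum to two, so three times the samples would need fewer plates than you use now. You lose the individual peptide results, but can rerun positives on separate peptides if you need them.

The risk is losing weak positives. Even with antigen in excess, a pool can read below a serum's best single peptide, probably because fewer antibodies can bind with both arms. This varies between assays, and some small pools lose nothing, so check yours before switching.

Premix the biotinylated peptides in equimolar amounts, keeping the total at your current coating concentration. Compare the pool with your present format on about 40 positive and 40 negative sera, including weak positives and any that recognize only one peptide. Set a new cutoff from the negatives, since the old ODs won't carry over. If weak positives drop out, increase the share of the peptide they recognize (at the others' expense) or fall back on two pools of two, then recheck. Check your existing data first, too, because responses to deamidated gliadin peptides overlap heavily and one or two may only dilute the strongest.

If your duplicate CVs are usually below 10%, the next saving is to run single wells and repeat anything within about 20% of the cutoff. With calibrators and controls still in duplicate, that fits about 80 sera on a plate, against roughly ten now.

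Should you need all four results for every serum, or pooling lose too many positives, 384-well plates cut reagent volumes about fourfold, provided you have a suitable washer and reader. Coating your own plates with streptavidin (2 to 5 µg/mL overnight at 4 °C, then blocking) is also cheaper in materials, though after pooling the saving may not cover the labor and QC.

Before switching, aliquot enough weak positive control for the whole year and reserve single lots of peptides, plates and conjugate, so you only have to bridge to your old data once.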